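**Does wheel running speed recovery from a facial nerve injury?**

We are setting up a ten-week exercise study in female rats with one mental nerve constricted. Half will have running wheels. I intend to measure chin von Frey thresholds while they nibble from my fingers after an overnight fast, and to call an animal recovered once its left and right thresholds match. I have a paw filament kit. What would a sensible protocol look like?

**Best answer**

Change your definition of recovery first. In fasted, hand-fed male Sprague–Dawley rats, constriction raises the uninjured side's threshold to about twice the injured side's within three weeks, while the injured side stays put. A gap can therefore open, or close, through changes on the side you meant as a control. Females and later weeks are untested, so do not assume a stable opposite side or identical thresholds in your animals.

I would proceed as follows.

1. Include shams with and without wheels, so that you can separate effects of running from effects of injury.
2. Get filaments of 1.6, 2, 4, 8, 15, 26, 33 and 40 g. Feeding males have chin thresholds near or above 15 g, where your kit probably ends.
3. Spend 12 days teaching the rats to rear and eat biscuit steadily, taking it away when they snatch. Drop those that never learn or that consistently react to the weakest filament.
4. Record three baselines on each side before surgery, then retest every few days. Work in the home cage after the overnight fast and feed them afterwards. Have someone remove wheels and code the cages so that you stay blind.
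5. Begin at 8 g, pressing at right angles until the filament just bends. Go down after a flinch or quick withdrawal, and otherwise go up. Compute the 50% threshold from six stimuli around threshold, scoring non-responders as 40 g.
6. Graph raw values for each side over time, and add stronger filaments if they bunch at 40 g.
7. Compare each side with its own baseline and with shams housed the same way. This shows which side moved, whatever the reason.

A rise on the opposite side alone gives you no demonstrated hypersensitivity to recover from. Define hypersensitivity as an injured-side fall relative to baseline and shams, and compare runners with non-runners on how quickly that fall reverses.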